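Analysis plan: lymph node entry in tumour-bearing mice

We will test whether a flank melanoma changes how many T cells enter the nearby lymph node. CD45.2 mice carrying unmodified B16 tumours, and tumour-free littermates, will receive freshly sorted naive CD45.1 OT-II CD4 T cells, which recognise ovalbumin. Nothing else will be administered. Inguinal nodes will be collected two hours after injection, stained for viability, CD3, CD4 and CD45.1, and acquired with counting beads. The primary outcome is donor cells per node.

We will gate live CD3-positive, CD4-positive, CD45.1-positive singlets as usual. Cells per node equal donor events divided by bead events, multiplied by beads added, and divided by the fraction of the node stained. Groups will be compared with each mouse as one replicate.

Requiring CD4 can undercount donors when activated cells spend days in tissue containing their antigen, because many may then lack CD4. These donors are naive, have no ovalbumin to encounter, and are recovered within two hours. The standard gate is therefore appropriate, and the counts need no correction.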